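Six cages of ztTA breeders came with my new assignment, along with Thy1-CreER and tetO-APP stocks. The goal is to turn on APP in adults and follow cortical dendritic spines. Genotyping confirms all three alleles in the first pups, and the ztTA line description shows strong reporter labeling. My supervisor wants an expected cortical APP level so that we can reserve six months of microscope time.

My answer has to be "about endogenous, until a blot shows otherwise." Correct genotypes and a strong CAG promoter do not guarantee a working relay. In this sort of cross, ztTA can produce no detectable transgenic APP, however good it looks with a reporter. ROSA-LNL-tTA should reach two- to threefold, so I will request it now and postpone the microscope booking.

Our pups are still worth testing, since the evidence is limited and could reflect one faulty colony. I need about four apiece of treated triples, untreated triples for leak, converter-plus-responder mice, responder-only mice and nontransgenics. Once tolerability is checked, eight-week-olds will get five consecutive daily intraperitoneal doses of tamoxifen at 180 mg/kg, with harvest a fortnight later.

I will run 6E10 first, next to a lysate known to contain human APP. Then I will calculate Y188/GAPDH relative to the nontransgenic mean, using standards from half to four times normal. No human band and a ratio around 1 would mean changing converters. Excision PCR and tTA transcript measurements could then show where ours stalled.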